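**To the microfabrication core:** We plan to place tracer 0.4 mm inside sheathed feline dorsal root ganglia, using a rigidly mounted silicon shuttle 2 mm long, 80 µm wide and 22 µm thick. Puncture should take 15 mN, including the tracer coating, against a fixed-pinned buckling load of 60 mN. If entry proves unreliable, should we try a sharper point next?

**Reply:** Extra resistance from the coating is the obvious worry, but your force already includes it. I am more concerned that the target is expected to steady the tool. When a slender tool presses on something that can turn or shed its point, the tip can escape sideways, and bending starts at a far lower load.

Ganglia probably allow just this, which would cut your 60 mN to as little as 7 mN. Sharpening may lower the puncture force, but it can't be trusted to stop rolling, so you could spend a fabrication run and still have unlabelled ganglia.

Treat the tip as free, however sharp, with an effective length factor of K = 2 in place of 0.7. Carrying a given load then takes eight times the bending stiffness, or double the thickness, before any margin. Your shallow target allows a gentler solution, though. Keep the section and shorten the unsupported length to 0.9 mm, which gives about 37 mN with a free tip.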